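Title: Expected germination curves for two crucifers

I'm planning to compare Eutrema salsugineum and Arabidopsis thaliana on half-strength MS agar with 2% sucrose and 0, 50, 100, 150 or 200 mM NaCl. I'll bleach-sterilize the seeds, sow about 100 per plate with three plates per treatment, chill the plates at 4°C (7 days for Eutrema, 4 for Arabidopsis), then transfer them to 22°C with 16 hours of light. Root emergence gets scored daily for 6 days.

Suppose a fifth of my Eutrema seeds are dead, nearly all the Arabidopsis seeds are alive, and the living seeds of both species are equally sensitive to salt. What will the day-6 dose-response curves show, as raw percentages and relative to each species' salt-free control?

Root emergence responds only to seeds that are both alive and able to complete germination by the scoring day. A dead seed and a salt-arrested seed give the same negative score, so the raw percentage is the viable fraction multiplied by the fraction of living seeds that germinate at that dose. Dead seeds may swell, but they do not extend a root and cannot add false signal.

Chilling on salt deserves consideration, because Eutrema receives seven days of cold exposure and Arabidopsis four. Salt could weaken the benefit of chilling, making the measured inhibition a response to the whole treatment. To separate the curves, however, this would have to affect the living seeds of one species more than the other, which the supposition of equal sensitivity excludes under these conditions. It limits claims about when salt acts without changing the prediction.

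Residual dormancy or slow germination could also hide living Eutrema seeds. A week of chilling followed by six warm days should leave few such seeds in an after-ripened stock, and any constant fraction lost would cancel on normalization. If there were no species difference in salt response at all, as supposed here, the only remaining gap would be a fixed proportional one, already visible on the salt-free plates.

The raw curves will therefore start near 100% for Arabidopsis and 80% for Eutrema, with Eutrema staying at about four-fifths of the Arabidopsis value at every dose. For example, a dose that stops half the living seeds will give about 50% and 40%, and the absolute gap will shrink as both approach zero. Relative to each species' own salt-free control, both curves will start at 100% and coincide within sampling error, with the same half-inhibitory concentration. The lower raw Eutrema curve will reflect viability alone.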